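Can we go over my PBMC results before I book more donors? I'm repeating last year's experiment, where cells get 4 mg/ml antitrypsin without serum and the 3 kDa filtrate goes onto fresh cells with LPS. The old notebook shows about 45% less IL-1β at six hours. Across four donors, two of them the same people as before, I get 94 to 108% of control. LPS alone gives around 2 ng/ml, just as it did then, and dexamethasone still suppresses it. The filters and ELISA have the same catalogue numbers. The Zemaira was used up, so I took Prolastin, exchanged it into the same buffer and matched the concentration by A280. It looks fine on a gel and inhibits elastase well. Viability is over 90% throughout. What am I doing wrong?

Probably nothing. My best bet is the switch from Zemaira to Prolastin, since your controls and repeat donors argue against an assay problem. Zemaira's purification includes a reducing step that frees the protein's single cysteine, Cys232. Prolastin has little free thiol, so expect little or no suppression here. A280, a gel and elastase inhibition wouldn't reveal that. A 3 kDa filtrate excludes intact antitrypsin, so the mediator may be a small thiol, though that's unproven.

Hold off booking donors, get some Zemaira (ideally the old lot), and run a fluorimetric thiol assay on both products after buffer exchange. Then run these comparisons on one or two donors:

- Test both products, prepared exactly as last year, measuring filtrate thiols immediately. If only Zemaira works, it's the product, so reserve one lot, size the study from its effect and keep Prolastin as a comparator.
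- Test each with and without buffer exchange, alongside matched formulation buffers. Exchange won't free Cys232, but if it removes activity, keep and test the flow-through.
- Make filtrates from each product incubated without cells. These should be inactive, and activity there suggests carryover from the vial.

Rinse the filters first to remove glycerol, and include a filtrate from untreated cells.

If neither product works, try another thiol-rich Zemaira lot and any surviving old filtrate (which may have oxidised), because the original effect may have been specific to that lot. If they do differ, test the cause by blocking Zemaira's thiol with N-ethylmaleimide and reducing Prolastin with DTT. Remove both reagents thoroughly, since they pass the filter. Then compare the undigested filtrates by LC-MS, as that could identify your active component.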